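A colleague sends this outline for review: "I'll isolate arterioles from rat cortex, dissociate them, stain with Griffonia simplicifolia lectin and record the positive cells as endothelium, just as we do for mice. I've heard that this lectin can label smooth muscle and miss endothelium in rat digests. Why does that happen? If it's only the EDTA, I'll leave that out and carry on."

The usual approach equates lectin binding with endothelial identity, and in this preparation that can count the wrong cells. After Liberase TM and trypsin, with staining in EDTA-containing buffer, rat brain arteriolar smooth muscle takes up the label and CD31-positive endothelium does not.

Why the endothelium stays unstained is unknown. Rats may differ from mice, proteases could remove binding sites, or EDTA could weaken binding. Omitting EDTA is therefore not an established fix. Staining rat and mouse preparations side by side under identical conditions would settle whether species matters.

Results also differ between labs, so check your own digest. Co-stain with lectin and anti-CD31, include single-stain controls, and examine live singlets after excluding CD11b-positive cells. A separate lectin-positive, CD31-negative population is probably smooth muscle, and should be reported as presumptive until smooth muscle actin staining or Acta2 and Myh11 qRT-PCR confirms it. Repeat the co-stain if you change the buffer, enzymes or lectin product.

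Revise the outline to include that co-stain, and record endothelium from the CD31 gate.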